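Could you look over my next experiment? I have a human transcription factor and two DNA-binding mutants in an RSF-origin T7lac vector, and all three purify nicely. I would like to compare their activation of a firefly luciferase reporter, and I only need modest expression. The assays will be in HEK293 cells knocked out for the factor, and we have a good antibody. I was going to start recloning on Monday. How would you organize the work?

Move all three coding sequences into a mammalian expression vector, as you intended. Give them the same moderate promoter, Kozak context and polyadenylation signal, and verify each insert.

Recloning is sometimes avoidable when the reporter is in E. coli. There, a high-copy T7lac plasmid can yield enough IPTG-responsive protein without T7 polymerase, possibly through the bacterium's own polymerase, so a titration comes first. Your reporter is in human cells. The bacterial cassette lacks the signals they need for proper expression, and IPTG will not supply them.

Once the new constructs are ready, transfect a range of plasmid amounts, holding total DNA constant with empty vector. Include the firefly reporter and a Renilla control, and harvest all wells at the same time. Blot each variant against total protein, then choose DNA amounts that give similar abundance, so that an unstable mutant is not mistaken for an inactive one. Finally, compare firefly-to-Renilla ratios with the empty-vector baseline across independent transfections.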